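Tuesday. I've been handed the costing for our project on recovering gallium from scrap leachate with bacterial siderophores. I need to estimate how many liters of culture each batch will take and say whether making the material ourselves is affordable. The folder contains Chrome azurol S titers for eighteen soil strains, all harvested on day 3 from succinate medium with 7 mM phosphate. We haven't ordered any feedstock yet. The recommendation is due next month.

Volume is the amount needed divided by titer, so my whole estimate rests on those numbers. They only tell me what happens on succinate. Our best strain could be sitting at the bottom because it needs glucose. I can't simply swap substrates, since glucose hides other producers.

I'll regrow all eighteen from washed cells, without added iron, on succinate and 20 mM glucose separately, plus 5 mM benzoate if I have enough flasks. I'll sample on days 3, 5, and 9.

The phosphate bothers me too. It could nearly triple my volume estimate, though that isn't established for our strains. I'll try about 70 mM alongside 7 mM on several, noting biomass and pH. Diluting the full-phosphate supernatants and blanks fivefold with water should control interference, with desferrioxamine B standards in matching diluted medium.

Then I'll convert (blank − sample)/blank at 630 nm, multiply back the dilution, and cost the best strain and medium pairs. I'll quote ranges because the titers are approximate, and confirm gallium binding directly before recommending anything.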